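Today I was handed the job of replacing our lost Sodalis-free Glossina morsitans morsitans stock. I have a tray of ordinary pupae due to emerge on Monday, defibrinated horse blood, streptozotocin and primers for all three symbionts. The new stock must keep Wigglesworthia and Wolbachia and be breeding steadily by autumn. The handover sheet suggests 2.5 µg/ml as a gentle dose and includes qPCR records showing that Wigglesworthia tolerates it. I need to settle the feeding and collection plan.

The usual reasoning is that a dose which spares Wigglesworthia also spares fertility, but that overlooks harm to the fly itself. Even 2.5 µg/ml lies in the range, extending to 20, that atrophies ovaries with symbiont density intact. I would get one larva per mother at best.

I will use 0.5 µg/ml instead, which should keep the mothers producing and still clear their young. It goes into every meal from Monday, about 48 hours apart, continuing after mating on day three or four. Injections are unnecessary.

Only one colony underpins that dose, and a first larva proves little. I will therefore track larvae per surviving female beside an untreated cage through cycle two at least. If deposition stalls, I will dissect ovaries and measure Wigglesworthia.

I will keep every pupa, labelled by cycle. Founder cohorts must be negative by exochitinase qPCR and microaerophilic culture while untreated flies test positive, and their Wigglesworthia and Wolbachia copies per host genome should match same-age controls. Then I will intercross them without drug, confirm the following generation and schedule fortnightly checks.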